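Dear Mira,

Anyone developing a rapid test strip would assume that more labelled antibody makes a darker line. Yet when the same antibody also captures the target, the line can fade. The labelled antibody reaches the target first and probably covers the sites needed for capture.

Yeast engineers meet a similar surprise when they anchor enzymes to the cell's fat droplets. Anchoring several steps of a pathway can give less product than anchoring the best one alone, probably because the proteins crowd a limited surface. In both cases, an intended helper seems to take what another component needs.

That brings me to your dimer.

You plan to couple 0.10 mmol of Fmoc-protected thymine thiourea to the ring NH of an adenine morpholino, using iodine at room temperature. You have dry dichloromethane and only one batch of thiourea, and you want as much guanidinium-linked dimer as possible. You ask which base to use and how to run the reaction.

Here too, a helper will share a vessel with something scarce. Each thiourea gives at most one carbodiimide, your equivalent of the capture sites or the droplet surface, and the morpholino needs it. The customary base, 2,2,6,6-tetramethylpiperidine (TMP), is another secondary amine. Its bulk looks protective, but it is known to trap this intermediate. Its adducts would be your major side products, made at the dimer's expense.

The strip maker can cut the dose, but you need base, and a smaller dose of TMP still competes. Replace it with N-ethylmorpholine, a tertiary amine that cannot form a stable guanidine. Be generous, because a large excess raises the yield and leaves Fmoc intact. As a starting point, dissolve 0.11 mmol of morpholino in 2–4 mL of dichloromethane, add 30 mg of iodine and 1–2 mmol of N-ethylmorpholine, and add the thiourea last. Check at 15, 30 and 60 minutes, and confirm the dimer by mass.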